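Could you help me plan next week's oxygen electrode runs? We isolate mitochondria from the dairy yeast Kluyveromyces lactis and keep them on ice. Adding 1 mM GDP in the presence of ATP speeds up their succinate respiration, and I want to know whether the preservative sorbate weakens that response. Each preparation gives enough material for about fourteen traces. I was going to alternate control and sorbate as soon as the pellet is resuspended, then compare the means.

Keep each preparation's first GDP trace out of that comparison, and establish that the response is steady before testing sorbate.

In fresh baker's yeast mitochondria, 1 mM GDP can raise respiration about 2.3-fold in the first trace but only about 1.25-fold in later aliquots, a level that holds for hours. That makes the first increment about five times the others. Alternating would still put it in your control group and make sorbate look inhibitory. The evidence comes from one laboratory and one strain, so check whether your species does this too.

1. Use 5 mM succinate, 2 mM ATP, 2 mM magnesium and 10 mM phosphate, without phosphorylation inhibitors. Add ATP before succinate to steady the baseline.
2. Begin with an untreated GDP trace, designated beforehand for separate reporting. Log the time since isolation for every run.
3. After 15–30 minutes, repeat vehicle traces until two in succession agree within your normal repeatability. Score each as the rate after GDP minus its own baseline. Waiting alone may not suffice, because the effects of time and run order have not been separated.
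4. Interleave sorbate and vehicle in balanced order, and average only these runs. Let the scatter of the settled responses determine replication.
5. Close with another vehicle trace to check that the level held.
6. If stimulation looks weak, add 1 mM ADP after GDP. Baker's yeast mitochondria on the plateau should reach about twice baseline, although yours may differ.
7. Confirm that oligomycin or carboxyatractyloside abolishes the stimulation, as expected if it depends on ADP made by nucleoside diphosphate kinase. Do this last, since carryover would suppress later responses.

I would devote your first couple of isolations to vehicle traces alone. They will show whether K. lactis has a drop, how large it is and how long the response stays usable.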